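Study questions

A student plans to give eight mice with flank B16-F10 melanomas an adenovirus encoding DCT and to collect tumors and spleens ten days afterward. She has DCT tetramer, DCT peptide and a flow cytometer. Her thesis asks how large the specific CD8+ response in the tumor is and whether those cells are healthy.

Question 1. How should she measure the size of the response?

She should report both tetramer and peptide-induced IFN-γ counts, subtracting no-peptide background from the latter. Tetramer gives the lower number in these tumors.

Question 2. Why shouldn't she express IFN-γ producers as a percentage of tetramer binders?

Dividing by an undercount inflates the percentage, disguising impaired cells as healthy ones.

Question 3. What should she use to assess their health?

She should compare tumor and spleen responders for peptide sensitivity, IFN-γ intensity and CD107a, and read a higher peptide requirement, dimmer cytokine and less degranulation as impairment.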